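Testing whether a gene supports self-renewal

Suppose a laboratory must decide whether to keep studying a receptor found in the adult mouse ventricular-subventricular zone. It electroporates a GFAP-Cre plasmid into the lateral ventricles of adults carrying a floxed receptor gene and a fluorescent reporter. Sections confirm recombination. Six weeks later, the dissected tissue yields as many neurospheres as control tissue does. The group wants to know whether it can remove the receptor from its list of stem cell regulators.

The receptor should remain a candidate, because the cells that founded those spheres almost certainly kept the gene. In adults, plasmid delivered from the ventricle mainly enters the ependymal layer and essentially misses the sphere-forming lineage. Neither a GFAP promoter nor a two-month wait overcomes this. Equal counts are therefore expected whatever the receptor does within stem cells.

Begin by scoring reporter expression in spheres above a preset diameter. Exclude fluorescent clumps of 5-10 cells, which stall and are lost on passage. If none of N spheres is labeled, the approximate 95% upper limit on the labeled fraction is 3/N, ignoring differences between mice. For N = 300, even eliminating every targeted sphere would lower the total by about 1% at most.

To test the gene properly, cross the floxed allele into a GFAP-CreERT2 reporter line and give tamoxifen, bearing in mind that deeper astrocytes also recombine. Verify deletion in labeled spheres, then compare their formation and serial passage with tamoxifen-treated controls. If only behavior in culture matters, transfect Cre directly into sphere cells.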